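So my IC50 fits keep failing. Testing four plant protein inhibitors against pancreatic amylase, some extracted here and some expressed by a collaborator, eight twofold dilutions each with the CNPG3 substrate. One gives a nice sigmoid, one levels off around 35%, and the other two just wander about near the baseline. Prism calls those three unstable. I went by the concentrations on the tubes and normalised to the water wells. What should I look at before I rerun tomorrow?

Check how much inhibitor is really in those tubes. Three curves never reach 50%, so Prism has too little to fit. Run all four on a gel beside BSA standards, since the labels may reflect total protein. Also check their identities, because many plant inhibitors barely touch mammalian amylase, and ask whether the recombinant batches ever showed activity. If the flat ones are recombinant wheat amylase/trypsin inhibitors, they may lack both activities even when fresh. For CM3 made in human cells, α-glucosidase may work instead, so try a pilot dilution series.

Tomorrow, normalise to each sample's own buffer, since chloride and pH affect amylase, and include blanks without enzyme and an acarbose control. Preincubate for 30 minutes, use initial rates, and try eight fourfold dilutions from the highest concentration you can manage.

The 35% plateau could be real partial inhibition. If it repeats, let the plateau float and report maximum inhibition and the midpoint. For curves that stay flat, report no inhibition up to the highest concentration tested.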